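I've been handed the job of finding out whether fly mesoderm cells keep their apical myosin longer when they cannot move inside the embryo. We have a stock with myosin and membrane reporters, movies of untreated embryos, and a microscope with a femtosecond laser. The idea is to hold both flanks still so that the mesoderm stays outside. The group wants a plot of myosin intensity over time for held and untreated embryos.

My plot only means something if the held embryos remain held. If a flank comes free, the mesoderm may go in late, and I would be averaging blocked cells with internalizing ones.

So the main decision is where I focus. My instinct is to aim just inside the cells, but 2–5 μm below the surface buys only a temporary hold. I need to cauterize at the very interface with the vitelline membrane, where the laser presumably fuses the layers. That should last through invagination.

Could a quick pilot reassure me? No, because the flanks don't start their shift of roughly 35 μm until about six minutes after ventral apical area has dropped by 20%. Before then, weak and strong bonds look alike.

Here is my order of work.

1. I'll set the laser to 1,030 nm and 50 MHz, fill the back aperture of the 1.1 NA water objective, and measure about 200 mW there. Exposures will be 40 ms.
2. I'll bring the focus onto the apical surface, as near the membrane as I can.
3. I'll draw a mid-lateral row from anterior to posterior on each flank, refocusing as the egg curves. Each 150 μm should take about 12–20 seconds.
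4. I'll film the whole invagination period, expecting constriction without internalization if both rows hold.
5. I'll inspect a kymograph across each row for renewed ventral motion.
6. I'll end each embryo's myosin trace at the first release on either side.
7. If rows let go, I'll fix my depth before touching the power.

I have only reported experience behind this depth rule, with no failure rates, and pulled tissue can also tear free. Every embryo gets checked before it enters the plot, and a different objective would mean recalibrating.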